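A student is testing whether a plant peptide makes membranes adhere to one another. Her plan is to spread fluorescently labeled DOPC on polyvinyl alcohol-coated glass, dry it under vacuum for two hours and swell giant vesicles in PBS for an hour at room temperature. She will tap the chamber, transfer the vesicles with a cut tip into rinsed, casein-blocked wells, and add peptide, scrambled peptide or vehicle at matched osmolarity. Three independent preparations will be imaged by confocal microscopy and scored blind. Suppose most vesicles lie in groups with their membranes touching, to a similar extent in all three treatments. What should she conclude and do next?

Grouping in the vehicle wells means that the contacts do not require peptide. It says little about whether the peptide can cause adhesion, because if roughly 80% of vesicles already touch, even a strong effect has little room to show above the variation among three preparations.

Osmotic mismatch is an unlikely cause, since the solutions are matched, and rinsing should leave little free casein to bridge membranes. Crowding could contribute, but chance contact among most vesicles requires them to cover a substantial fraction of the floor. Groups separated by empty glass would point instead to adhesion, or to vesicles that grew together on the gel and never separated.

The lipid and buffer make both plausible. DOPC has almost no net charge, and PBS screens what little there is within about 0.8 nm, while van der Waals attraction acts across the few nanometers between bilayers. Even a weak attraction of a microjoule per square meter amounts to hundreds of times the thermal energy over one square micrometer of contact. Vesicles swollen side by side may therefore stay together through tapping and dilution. Before altering the membrane under test, though, she should ask whether these vesicles were ever separate. Focusing on the film and just above it before harvest would show whether she has free spheres or packed domes. No estimate of surface forces could supply the answer, which rests on a small amount of experimental evidence. In saline, vesicles usually form crowded domes attached to the polymer, and tapping brings them away in bunches. Why salt has this effect remains unsettled.

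She should regard the peptide's activity as undetermined and the groups as a probable product of the preparation. Keeping DOPC and PBS, she should give the vesicles room to grow apart, beginning with 5 µl of 1 mg/ml lipid over a circle 22 mm across. After swelling, she should replace tapping with gentle pipetting of 200 µl just above the film, then transfer with a cut tip. The blinded comparison should be repeated only when the untreated wells contain mostly single vesicles.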